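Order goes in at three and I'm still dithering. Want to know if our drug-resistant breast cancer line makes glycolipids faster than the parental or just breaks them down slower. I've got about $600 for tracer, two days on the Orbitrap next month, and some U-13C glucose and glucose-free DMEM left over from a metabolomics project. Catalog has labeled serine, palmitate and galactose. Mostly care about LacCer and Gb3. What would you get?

I'd get 13C6-galactose, 250 mg if the budget allows. It labels the headgroups in clean steps of 6 Da, up to +12 for LacCer and +18 for Gb3, including molecules built on recycled ceramide. Serine or palmitate is better only if your question shifts to ceramide supply.

You'll need both a pulse and a chase, in triplicate:

- For synthesis, add 2.5 mM tracer to medium with your usual glucose (25 mM for regular DMEM) and dialyzed serum. Adapt both lines to that medium first, then harvest at 0, 2, 4, 8 and 24 hours.
- For breakdown, label for 48 hours, switch to unlabeled galactose, and harvest at 0, 8, 24, 48 and 72 hours. Feed daily and calculate labeled lipid per well, so growth doesn't masquerade as degradation.
- Save the polar fractions to measure UDP-hexose enrichment at an early time point, since better galactose uptake can look like faster synthesis.

That's 60 lipid samples, which fits two days at 20 minutes each with room for controls. Add an internal standard such as C17 Gb3 at extraction, and remove any maintenance drug several days beforehand.

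Don't count on your glucose-free DMEM to boost galactose labeling. In fibroblasts, cutting glucose can lower it, probably by slowing synthesis. Your lines may differ, so try to get a few pilot injections before your booking, comparing labeled lipid per mg protein at 5 and 25 mM glucose. If galactose labels poorly, use your U-13C glucose in the glucose-free DMEM. Enrichment will be high, but you'll need MS/MS to separate headgroup from ceramide labeling.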